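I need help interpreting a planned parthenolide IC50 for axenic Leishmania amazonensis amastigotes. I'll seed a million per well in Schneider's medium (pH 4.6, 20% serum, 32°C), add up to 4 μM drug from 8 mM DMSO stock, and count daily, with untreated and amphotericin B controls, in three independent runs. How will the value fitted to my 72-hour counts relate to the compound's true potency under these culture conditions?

Your controls are untreated, with no matched vehicle, so any effect of DMSO would be credited to parthenolide. However, 4 μM from an 8 mM stock is a 2,000-fold dilution, giving only 0.05% DMSO in the highest dose. That is roughly ten times below the levels at which Leishmania growth usually starts to suffer, so the solvent should not shift the curve measurably.

The fitted value should therefore be a fair estimate of parthenolide's potency under these conditions, within counting error and variation between runs. Any influence of the serum or acidic medium on available drug is part of the potency you have set out to measure.

Express each 72-hour count as a percentage of that run's untreated control, fit each run separately with doses spanning 50% inhibition, and give the geometric mean of the three values with its confidence interval. Report it as the 72-hour IC50 for growth inhibition of axenic amastigotes at pH 4.6 and 32°C in 20% serum.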